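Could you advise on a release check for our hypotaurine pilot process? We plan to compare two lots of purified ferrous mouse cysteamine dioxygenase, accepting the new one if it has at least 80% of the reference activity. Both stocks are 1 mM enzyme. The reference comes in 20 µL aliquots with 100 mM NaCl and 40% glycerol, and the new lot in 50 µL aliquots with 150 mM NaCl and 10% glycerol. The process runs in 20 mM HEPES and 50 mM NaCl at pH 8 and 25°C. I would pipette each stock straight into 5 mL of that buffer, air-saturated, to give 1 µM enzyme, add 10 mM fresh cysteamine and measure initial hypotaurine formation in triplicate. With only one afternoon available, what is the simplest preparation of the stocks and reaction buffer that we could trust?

The apparent concern is that the stocks have different formulations. Reaching 1 µM from 1 mM is a thousandfold dilution, or 5 µL in 5 mL. Final glycerol is therefore 40%/1,000 = 0.04% or 10%/1,000 = 0.01%, and added NaCl is 100/1,000 = 0.10 mM or 150/1,000 = 0.15 mM against a 50 mM background. Neither difference justifies buffer exchange, which could itself remove or oxidize the iron. Triplicates need 3 × 5 = 15 µL, so either aliquot suffices, although the viscous reference needs slow pipetting.

Unequal iron occupancy could change activity, but that is a real lot difference which the check should detect. Adding iron or reductant could conceal it.

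Could the buffer distort the comparison? Trace metals promote cysteamine oxidation at pH 8, consuming thiol and oxygen. However, this mainly produces cystamine, whereas the assay measures hypotaurine. The substrate is fresh, and both lots face the same buffer used in the process, so special treatment has little justification. A chelator could also disturb the enzyme's iron.

Oxygen is the tighter limit. Air-saturated buffer holds only about 0.25 mM, against 10 mM cysteamine, and each hypotaurine requires one oxygen molecule. Late samples could make unequal lots look alike as both exhaust their supply. The specified initial rates address this, provided they come from the early linear portion, within roughly the first 25 µM of product.

Use the stocks as supplied, thawed on ice and gently mixed, and pipette them directly into one shared batch of air-saturated process buffer at 25°C. It is highly likely that the formulation differences will have no measurable effect on the 80% decision. No further preparation is needed.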